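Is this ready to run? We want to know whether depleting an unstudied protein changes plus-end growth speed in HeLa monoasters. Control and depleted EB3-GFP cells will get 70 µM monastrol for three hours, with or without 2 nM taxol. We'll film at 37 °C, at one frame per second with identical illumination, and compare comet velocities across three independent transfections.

Light exposure can alter growth, but yours is matched across conditions.

The design resembles those in which a structure's appearance stands in for a molecular rate, which is risky if opposing changes look alike. Taxol-rescued aster asymmetry is such a case. For unknown reasons it can follow loss of an assembly promoter, and so get a protein wrongly labelled an inhibitor. Labs differ on this, so anyone relying on asymmetry should check the direction independently.

That error needs an inference from aster shape, and you make none. You are measuring the advance of the ends themselves, so faster and slower growth give different answers.

Go ahead as written. Average the velocities within each cell, compare conditions across the three transfections, and report the effect of depletion on plus-end speed in monoasters.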